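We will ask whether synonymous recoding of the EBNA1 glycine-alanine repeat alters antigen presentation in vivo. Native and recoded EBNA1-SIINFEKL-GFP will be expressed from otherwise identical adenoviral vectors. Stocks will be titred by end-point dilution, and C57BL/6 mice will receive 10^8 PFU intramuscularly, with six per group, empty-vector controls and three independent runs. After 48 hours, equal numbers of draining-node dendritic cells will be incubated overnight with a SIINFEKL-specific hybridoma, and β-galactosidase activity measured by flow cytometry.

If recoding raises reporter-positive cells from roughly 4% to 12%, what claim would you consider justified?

Because the two constructs encode the same protein, a difference between them points to the nucleotide sequence, provided the mice receive comparable amounts of working vector. The first question is therefore whether the recoded stock might simply deliver more genes. Entry and tropism are set by the capsid, which is identical, and dosing by infectious titre already allows for differences in the proportion of defective particles. End-point titres are imprecise, but if the response is roughly proportional to dose, the recoded stock would need to be about three times stronger than measured, and more if the response is saturating. A modest mismatch is plausible and could shift the effect size, but one that large is unlikely with stocks titred carefully side by side. Vector genome counts in the injected muscle would confirm this, whereas GFP brightness would not, since recoding may itself change expression.

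The second question is what the readout represents. The positive cells are activated hybridoma cells, which report SIINFEKL displayed on H-2Kb. Using equal numbers of dendritic cells removes differences in total recruitment, and the empty vector establishes background. The response need not be linear in peptide display, however, so tripling the positive fraction does not necessarily mean tripling the number of complexes. This limits the wording without threatening the direction of the effect.

If the rise from 4% to 12% holds across runs and exceeds the empty-vector background, the justified claim is that synonymous recoding of the repeat increases MHC class I presentation of the linked SIINFEKL epitope by draining-node dendritic cells in vivo, giving about threefold more responding hybridoma cells ex vivo. The repeat's nucleotide sequence thus influences presentation independently of the amino acids it encodes. More efficient translation is a reasonable explanation, although establishing it would require measurements of mRNA abundance and protein synthesis.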